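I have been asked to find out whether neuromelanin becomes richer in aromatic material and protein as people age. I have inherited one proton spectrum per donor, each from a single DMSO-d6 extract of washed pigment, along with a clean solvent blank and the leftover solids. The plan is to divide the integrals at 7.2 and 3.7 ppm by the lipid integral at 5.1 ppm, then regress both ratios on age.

Before fitting anything, I need to know whether those numerators belong to the pigment. A milligram releases only about 50 µg into solution, so a little adhering material could control both ratios. An apparent age effect might reflect how well each preparation was washed. The blank never touched a pellet and cannot settle this.

I will therefore put each leftover solid through two or three further extractions, using 0.7 mL of fresh DMSO-d6 and 48 hours of very slow stirring, without sonication. Every clear supernatant gets the same long, water-suppressed acquisition, roughly 8,000 scans at 400 MHz. I will add a diffusion spectrum and flag whatever moves faster than the dolichol signal at 5.1 ppm.

I expect dolichol to stay while both proposed numerators wash away. If so, I must drop those ratios. Only persistent, slowly diffusing signals should enter the regression, and they will mostly describe lipids. I also need to tell my colleagues that no replacement peak will measure melanin content, because that part has too few protons to show up.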